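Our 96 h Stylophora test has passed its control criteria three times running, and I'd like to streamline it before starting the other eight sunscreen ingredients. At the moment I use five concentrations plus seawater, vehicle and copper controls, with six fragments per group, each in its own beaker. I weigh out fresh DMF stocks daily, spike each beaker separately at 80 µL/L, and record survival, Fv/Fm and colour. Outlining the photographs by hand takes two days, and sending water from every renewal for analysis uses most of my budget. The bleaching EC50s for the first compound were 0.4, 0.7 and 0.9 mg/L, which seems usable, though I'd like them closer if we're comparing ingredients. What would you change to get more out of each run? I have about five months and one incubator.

I'd automate the photographs and cut the chemistry first, and check the DMF before committing to eight more compounds. A roughly twofold EC50 spread is normal between runs, so your test is repeatable, though it won't reliably rank ingredients within about threefold of each other.

- Fix the camera position, lighting, exposure and white balance, and include a grey card and contrasting background. Batch segment with a Fiji macro, or ilastik if pale tissue defeats thresholding, and validate against your hand outlines.

- Analyse fresh and spent water at low, middle and high concentrations for one early and one late renewal. That is twelve samples plus a blank. Freeze extracts from the rest, and analyse them if losses exceed 20% or vary unpredictably. Use time-weighted measured concentrations, which may also tighten your EC50s.

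- Score ejected mesenterial filaments (digestive threads) in vehicle and seawater controls over 96 h under a stereomicroscope. DMF at 80 µL/L can trigger this stress response in Montipora digitata while survival, Fv/Fm and colour stay normal. Stylophora may differ, so keep your dose if the controls match. If DMF increases ejection, treat your EC50s as possibly confounded and dilute from saturated seawater stocks (stir 48 h, settle an hour, pipette from the middle). For very hydrophobic ingredients, try about 6 µL/L DMF and recheck, or use passive dosing.

- If you keep DMF, make one dilution series per run and freeze daily aliquots in amber glass, checking stability once per compound. Mix one batch of water per treatment, but keep individual spiking for very hydrophobic ingredients, which stick to mixing vessels.

- Try seven concentrations with four fragments each, keeping six per control. That takes 46 beakers and usually defines the curve better. Keep copper at one partially bleaching concentration to track sensitivity.

- Balance the same parent colonies across treatments, standardise healing time, randomise positions, and express colour against each fragment's starting value.

Spend two weeks on imaging, solvent and stock checks, then three on small range finders, with two or three compounds at a time. Eight weekly definitive runs leave about eight weeks for failures and repeats, prioritising the most toxic ingredients and close rankings. Where a range finder shows nothing at saturation, substitute a limit test at measured solubility, sharing controls between compounds.

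Start cutting fragments now in staggered batches. You could need around 900, so healed coral may limit you before incubator space does.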